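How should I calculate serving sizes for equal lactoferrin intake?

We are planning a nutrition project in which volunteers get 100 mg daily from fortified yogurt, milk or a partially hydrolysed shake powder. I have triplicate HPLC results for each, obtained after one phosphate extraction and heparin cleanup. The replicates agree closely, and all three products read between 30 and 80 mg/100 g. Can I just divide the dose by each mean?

You can once you know that the assay recovers the protein from each food. If it consistently misses half in one product, your replicates will still agree, but those volunteers will get twice the intended dose. Food components can retain lactoferrin and calcium can weaken heparin capture, and your standard curve accounts for neither.

Begin by adding known amounts to each food, spanning its expected content. Plain 0.2 M phosphate at pH 8 is often sufficient, so try two warm extractions first. Watch the shake especially: labs get very different recoveries from partially hydrolysed formula, and the reason has not been tested.

For both spiked and unspiked portions, homogenise, check the pH, spin, re-extract the pellet and combine the aqueous extracts. Apply to heparin, wash, and release with buffer containing 1 M NaCl. Use a wide-pore C4 column with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Calibrate at 280 nm over 10–250 µg/mL, with r² no lower than 0.995.

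Content in mg/100 g is C × V × D / (10 × m). C is µg/mL in the eluate, V is its volume in mL, D is total extract volume divided by loaded volume, and m is grams of food. Percentage recovery is 100 times the increase from spiking, divided by the amount added.

If a product falls under roughly 90%, compare spikes added before and after extraction to locate the loss. Then make fresh phosphate with **2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0**. Heparin still binds at that urea concentration. Testing the additives singly can hide their joint benefit, and the mixture performs worse as pH approaches 8. As you are below 100 mg/100 g, consider two or three extractions. Only one lab's work backs this recipe, so verify standard binding and spike recovery yourself.

Finally, daily grams of food equal 10,000 divided by the validated content. State the dose as heparin-binding lactoferrin, because protein denatured in processing may escape measurement.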